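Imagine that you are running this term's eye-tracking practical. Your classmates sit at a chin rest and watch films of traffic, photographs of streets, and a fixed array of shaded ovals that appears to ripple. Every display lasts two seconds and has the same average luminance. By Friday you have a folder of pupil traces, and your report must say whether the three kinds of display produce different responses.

Many of you would cut the first second and call it light reflex. Think about what could be in that second. The curves may travel together for only 350 to 500 milliseconds. Then the pupil can shrink to the illusion while it grows to the films and photographs. Start measuring as it recovers, and you will report a dilation and never know about the dip.

So subtract the baseline and average the entire two seconds for every display. Next, fit a line, diameter = a + b × time, from about 400 to 650 milliseconds, and compare slopes within each person. A negative b shows constriction that a mean near zero conceals.

Is that constriction perceptual? It may be in part, but contrast could also explain it. Add ovals that look stationary, matched in luminance, colour, contrast and spatial frequency. Afterwards, ask who saw rippling, and compare those who did and did not on the same image, checking for equally steady gaze.

These timings have limited support, so inspect your own curves. A brighter onset may let the reflex dominate longer.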